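In cultured mammary epithelial cells, an siRNA matching only one isoform can reproducibly change the mRNA levels of the gene's other isoforms. Some siRNAs raise these siblings and others lower them, almost always by less than the target changes. The target therefore usually falls both absolutely and relative to its siblings, but anyone who measures only the target can misjudge the isoform ratio and credit a phenotype to the wrong transcript.

The cause is unknown. Cells may compensate for losing the target, or each siRNA may have off-target effects on the gene's regulators.

The effect is known for LAMA3, PTHLH and TSC22D1, all with EGF-responsive isoforms, in MCF10A cells 48 hours after transfection with 20 or 40 nM siRNA. Its frequency, direction and size shouldn't be assumed for other genes or cell types. In any system, though, lacking the target sequence does not guarantee that a transcript stays unchanged, and measuring siblings costs only a few extra primer pairs.

A workable recipe is to run qPCR for every expressed isoform and a shared region after each of at least two separate siRNAs, alongside non-targeting and mock controls. Use three independent transfections with three technical replicates each, at the dose and time of your phenotype assay.

If siblings move alike with every siRNA, suspect a response to target loss, and try rescue or depletion without RNAi before assigning function. If they move differently, suspect off-target effects, and first try a lower dose, more siRNAs or seed-matched controls. Two siRNAs can also agree on a phenotype that others fail to reproduce. Four per isoform is workable, though not proven sufficient.

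When testing function, compare each isoform's knockdown with sibling knockdowns, a whole-gene pool and a non-targeting control, all at the same dose (40 nM is workable in MCF10A cells). This takes extra transfections but can reveal isoform-specific phenotypes that whole-gene knockdown misses. It does not separate the effects of target loss from those of sibling shifts.

A single qPCR assay is enough when the gene makes one transcript, or when you target all isoforms, measure a shared region and claim only that total mRNA fell. A first-pass screen can leave isoform measurements until its hits are followed up.

Whenever a conclusion names one isoform, measure them all for each siRNA. If siblings stay within control variation, call the knockdown isoform-selective at the mRNA level under those conditions. If they fall as much as the target, treat it as whole-gene knockdown. If they rise, or fall less than the target, report a skewed isoform ratio and keep the sibling change as a possible explanation for the phenotype.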